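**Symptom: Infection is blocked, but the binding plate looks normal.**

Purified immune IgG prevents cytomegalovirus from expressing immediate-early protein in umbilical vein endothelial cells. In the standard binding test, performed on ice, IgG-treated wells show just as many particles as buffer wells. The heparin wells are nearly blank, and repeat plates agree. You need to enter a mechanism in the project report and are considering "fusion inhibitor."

**Likely cause.** This pattern arises when an inhibitor spares the first loose contact with heparan sulfate but disrupts something afterward. That could be fusion, or it could be firm attachment, which chilled cells may not reveal. Retention at body temperature can drop by half while the cold plate looks normal. Blank heparin wells cannot separate these possibilities.

**Remedy.** The essential fix is to add a 37°C binding plate and score penetration on it separately.

1. Hold virus, labeled differently on capsid and envelope, for two hours at 37°C with a neutralizing dose of immune IgG, nonimmune IgG or buffer. Use these same mixtures for both binding plates and an infectivity plate.
2. Repeat the cold plate with 60–90 minutes on ice, washing and fixation.
3. Inoculate the warm plate without any chilling. At 20 minutes, exchange the inoculum for medium with the corresponding treatment, and at 120 minutes, fix.
4. Tally external and internalized particles together. Do not strip with protease.
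5. Record the share of capsids that have no envelope signal.
6. Divide treated by control values to obtain A (particles per cell) and P (penetrated share). Their product approximates relative capsid delivery. Infection well below it means you have not accounted for the whole block.

**Reading the outcome.** If cold binding now falls, initial attachment is impaired. If only warm binding falls, suspect stable attachment, but sample earlier times to check for degradation. If both hold and P falls, penetration is implicated. A and P may both fall, and fibroblasts may behave differently.

**Follow-up.** Add IgG to virus already bound in the cold, warm the cells and pulse briefly with polyethylene glycol. Rescue that leaves controls unboosted points to fusion or earlier uptake, without ruling out attachment effects.

**Reporting.** How often the two temperatures disagree, and why, is not established. Until you have checked, say that binding on ice was not reduced and stable attachment at 37°C remains untested.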